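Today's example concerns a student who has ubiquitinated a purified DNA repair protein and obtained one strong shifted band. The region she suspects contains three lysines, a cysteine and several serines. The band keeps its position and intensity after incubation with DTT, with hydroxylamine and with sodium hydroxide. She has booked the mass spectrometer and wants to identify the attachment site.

Ordinarily we would boil, reduce and digest overnight, at the risk of losing ubiquitin held by a thioester or oxyester. Those linkages, on cysteine, serine or threonine, are the reason for charged E2 standards and gentler handling. But her band withstands DTT, hydroxylamine and alkali, which points to a stable amide bond. She can therefore follow the routine protocol. She should boil, reduce, alkylate with chloroacetamide and digest with trypsin, then search for 114.0429 Da on lysines and the amino terminus, checking that the fragments pin down the position.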